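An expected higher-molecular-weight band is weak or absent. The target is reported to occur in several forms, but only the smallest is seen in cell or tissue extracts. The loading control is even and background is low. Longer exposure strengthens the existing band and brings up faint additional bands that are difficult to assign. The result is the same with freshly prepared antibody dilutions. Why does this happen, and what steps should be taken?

Most likely, the smallest form really is the predominant one in the extract. Precursors are often processed quickly, and larger isoforms may be tissue specific or secreted. Fresh antibody and longer exposure have done what they can, and the faint bands should remain unassigned for now.

The quickest test is to run a positive control containing the large form, such as an overexpression lysate, beside the sample, then stain both the membrane and the transferred gel. A clear control band points to biology or sample preparation, while a missing one points to the antibody or transfer.

The causes, in likely order, are:

1. The larger form is scarce. Load 40 to 60 µg, enrich by immunoprecipitation or fractionation, or inhibit the processing step. For a secreted protein, test concentrated serum-free conditioned medium.
2. The antibody favors the small form. Check whether the epitope is cleavage or isoform specific, and try an antibody against a region unique to the larger form.
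3. The larger form transfers poorly, especially above about 150 kDa. If large proteins remain in the gel, use a lower percentage gel and wet transfer overnight at 30 V in the cold, with 10% methanol and up to 0.05% SDS. An even loading control does not exclude this.
4. It is cleaved or loses a modification during extraction. Compare with fresh material lysed directly in hot SDS buffer. Use fresh protease inhibitors, adding 20 mM N-ethylmaleimide for ubiquitin or SUMO conjugates.
5. It is insoluble or aggregates on boiling. Run the pellet, and try 70°C for 10 minutes, or 37°C for 30 minutes for multipass membrane proteins.

Check also whether the published forms were seen without reducing agent, since disulfide-linked multimers collapse to the smallest band in DTT.

To assign the faint bands, use a knockdown or knockout, in which real ones will fade. If the control works and direct lysis changes nothing, report the larger form as below detection.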